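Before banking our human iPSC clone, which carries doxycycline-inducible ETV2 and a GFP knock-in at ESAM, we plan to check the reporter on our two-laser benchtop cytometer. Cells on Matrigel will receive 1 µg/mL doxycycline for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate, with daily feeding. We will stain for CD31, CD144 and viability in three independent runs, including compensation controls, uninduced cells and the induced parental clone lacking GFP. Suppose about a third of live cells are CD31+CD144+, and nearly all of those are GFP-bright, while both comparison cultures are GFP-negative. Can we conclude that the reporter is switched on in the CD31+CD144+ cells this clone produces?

The claim is only that GFP is on in the CD31+CD144+ cells this clone makes, so I need to know whether anything between the dish and the plot could create that association falsely.

Only about a third of the live cells have both markers. That could reflect uneven ETV2 induction or incomplete differentiation at three days, but the conclusion concerns the cells that did convert, so the yield does not undermine it. Daily feeding removes floating cells, and harvesting loses some more. For those losses to mislead me, they would have to selectively remove a large population of GFP-negative endothelial cells, and I see no plausible reason for that. Dissociation can also clip CD144, which would move real endothelial cells out of the gate and lower the apparent yield, but would not make the remaining ones green.

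In the tube, dead cells can bind antibody and autofluoresce, which the viability stain handles. A GFP-positive cell stuck to a marker-positive cell could look like a triple-positive event, but doublets could hardly account for nearly all of a population this large, and routine singlet gating removes most of them.

At the detector, green signal could come from doxycycline, differentiation-related autofluorescence or spillover from the antibodies. The induced parental clone has the same drug, differentiation and staining, yet is GFP-negative, and the compensation controls address spillover directly. Two lasers are enough for these four colors. The uninduced culture shows that GFP is not constitutively expressed, and three independent runs make a one-off staining accident unlikely.

GFP might also appear in some marker-negative cells, or persist after ESAM transcription falls, but those points concern specificity and kinetics, which I am not claiming.

With those results, the risk of an artifact is very small. I would conclude that the reporter is on in nearly all the CD31+CD144+ cells produced under these conditions, and go ahead with banking.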